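A membrane bulge on an antibiotic-treated bacterium usually swells and bursts within minutes. Gentle flow can pull it free, whereupon it stops growing and lingers. This probably explains part of the longer lifetimes under perfusion, for which a perfused treatment may wrongly get credit.

In histology, slices of a stiff, porous aerogel implant survive cutting but leave ordinary adhesive slides during staining, possibly through poor contact. The gap resembles resorption. In each case, handling separates something from its anchorage, and the result passes for biology.

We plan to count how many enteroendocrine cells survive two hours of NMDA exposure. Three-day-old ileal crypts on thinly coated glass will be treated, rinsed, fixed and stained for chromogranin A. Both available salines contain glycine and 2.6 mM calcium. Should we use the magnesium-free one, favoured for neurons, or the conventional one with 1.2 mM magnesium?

This count requires cells to stay put through unfamiliar liquid and rinsing. Whatever lets go beforehand is easily scored as destroyed.

| Role | Bacteria | Histology | Crypts |
|---|---|---|---|
| Attached object | Bulge | Implant slice | Cell patch |
| Challenge | Flow | Staining baths | Magnesium-free saline |
| False reading | Protection | Resorption | Killing |

The error here should follow the implant's direction, because loose crypts wash away. Survival would be underestimated.

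Choose the conventional saline for treatment and rinses. Established crypts can detach quickly without magnesium despite the calcium, probably because their integrins need it, although the evidence is slim. Magnesium partly blocks NMDA receptors, so finding no deaths will not exclude toxicity. Before reducing it, take spare wells through the whole procedure without NMDA at 1.2, 0.6, 0.3 and 0.1 mM. Accept a lower level only if same-field counts and LDH leakage match those at 1.2 mM.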